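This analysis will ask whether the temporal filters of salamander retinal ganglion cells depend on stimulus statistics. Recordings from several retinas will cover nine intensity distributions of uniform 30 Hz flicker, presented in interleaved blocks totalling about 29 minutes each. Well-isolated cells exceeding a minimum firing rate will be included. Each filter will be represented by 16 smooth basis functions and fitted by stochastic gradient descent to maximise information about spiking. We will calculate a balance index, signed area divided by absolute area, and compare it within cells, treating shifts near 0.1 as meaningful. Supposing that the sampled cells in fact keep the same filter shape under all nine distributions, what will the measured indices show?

Each distribution supplies about 52,000 frames, so a cell firing at two spikes per second contributes roughly 3,500 spikes to a fit with only 16 coefficients. Maximising information avoids the bias that non-Gaussian stimuli introduce into spike-triggered averages, and interleaving spreads slow drift across conditions.

The remaining question is whether sampling error and optimiser randomness could produce shifts of 0.1. For a well-driven cell, the error in each coefficient of a unit-length filter should be roughly one over the square root of the spike count, or about 0.02. Summing 16 such errors gives about 0.07 in signed area, against an absolute area of roughly 3. The index should thus be uncertain by about 0.02 to 0.03, and a difference between two conditions by about 0.03 to 0.04. The firing-rate threshold removes the cells for which this estimate would be much worse. A converged fit of so few parameters should add little further scatter, and its randomness has no reason to favour one distribution. Averaging paired differences over a few dozen cells would bring the error to around 0.01 or less.

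If filter shape is truly constant, each cell's nine indices will therefore agree to within a few hundredths in most comparisons. An occasional pair in a weakly driven cell may approach 0.1, but mean shifts will lie close to zero, and the analysis will correctly show no meaningful dependence on stimulus distribution.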